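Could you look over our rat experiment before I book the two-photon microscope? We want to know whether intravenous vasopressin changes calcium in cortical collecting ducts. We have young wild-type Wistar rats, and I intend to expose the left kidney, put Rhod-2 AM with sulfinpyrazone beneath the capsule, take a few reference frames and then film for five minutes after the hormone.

Change the delivery route first. Dye placed beneath the capsule loads proximal tubules and leaves collecting ducts nearly dark, and sulfinpyrazone does not fix that. This advice rests on limited mouse imaging, so pilot it in your rats.

Give a filterable green tracer intravenously and pick late-filling distal segments. Using a sharp pipette a few micrometres across, micropuncture them or the adjacent interstitium and slowly deliver 100–200 µM Rhod-2 AM. If the capsule blisters, you are too shallow. Repeat at several spots and wait half an hour. Accept only undamaged, flowing ducts whose cytoplasm outshines that of uninjected ones.

Next, replace your reference frames with a full five-minute baseline at 1 Hz, having confirmed that the signal stays stable for ten minutes. Untreated cells can flash to roughly triple their resting brightness, which you might credit to vasopressin. Subtract background, normalise to the level between flashes, and compare each rat's change in mean signal and flash rate with vehicle-treated rats. Watch lumen width, since vasopressin alters urine flow, and end with local ATP as a positive control.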